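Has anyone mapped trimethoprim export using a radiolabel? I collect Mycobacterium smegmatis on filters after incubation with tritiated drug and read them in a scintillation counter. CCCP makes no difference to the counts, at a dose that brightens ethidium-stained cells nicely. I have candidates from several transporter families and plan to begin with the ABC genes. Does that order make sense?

Best answer: Your result gives the ABC genes no priority. Whatever the detector, CCCP can raise ethidium yet leave another substrate unchanged despite involvement of a proton-driven family. The evidence comes from a single drug and pump, so you need to check trimethoprim yourself.

Knock down candidates from every family for 18–24 hours, alongside a non-targeting guide. Fix half of each culture in paraformaldehyde for an hour, trying 4% first. Fixation should erase ethidium's response to CCCP while preserving the extra uptake caused by a known wall defect.

Run your filter assay on both halves, subtract cell-free filter blanks, and calculate A = cell counts/(initial medium counts × OD). Across independent cultures, take A(depleted)/A(undepleted) separately for live and fixed cells. Fixed cells cannot pump, so a ratio above one only in live cells suggests efflux, while a rise in both suggests leakiness.

Finally, restore guide-resistant active and inactive versions at comparable levels. Only the active one should reduce counts. Beware that counts include labelled metabolites, and metabolism-dependent uptake or breakdown spoils this comparison.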